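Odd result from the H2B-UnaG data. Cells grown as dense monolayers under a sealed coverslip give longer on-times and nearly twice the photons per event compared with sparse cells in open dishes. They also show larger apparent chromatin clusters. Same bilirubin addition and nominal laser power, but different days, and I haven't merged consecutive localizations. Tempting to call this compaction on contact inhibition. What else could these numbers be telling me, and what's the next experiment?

My first suspect is oxygen depletion. Dense cells under a sealed coverslip consume oxygen, which slows the bilirubin photo-oxidation that switches UnaG off, giving longer, brighter events. Unmerged, each event then contributes more localizations and looks like a cluster. Compaction is possible, but these data can't show it yet.

Overlapping emitters could also inflate clusters and photon counts. Differences in actual laser intensity or free bilirubin between days are worth controlling, although lower intensity alone would lengthen events without doubling their photons.

1. Reanalyse first. Merge consecutive localizations within about twice the localization precision, allowing a one-frame gap. Reject overlapping spots, subsample to equal event density, and compare pair correlation functions. If the difference vanishes, it was probably overcounting.
2. Image dense and sparse cells, each open and sealed, on one day with the same medium and measured power. Use at least three dishes per condition, and repeat on other days.
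3. Follow a dense dish for 30 minutes after sealing, then reopen it with fresh medium. On-times that rise and then reverse strongly implicate oxygen.
4. Image both densities live with bilirubin plus fresh glucose oxidase (560 µg/mL) and catalase (400 µg/mL), in phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8. If oxygen is responsible, on-times and photons should rise and converge. This buffer can also limit light damage, but check movement and viability in your line.
5. Fix both densities straight from open culture and image them in identical buffer, ideally also with an independent DNA label.

That last control matters because hypoxia, whether from sealing or a scavenger, can itself compact chromatin. I'd believe contact inhibition if the difference survives merging in unsealed cultures, with EdU confirming arrest.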